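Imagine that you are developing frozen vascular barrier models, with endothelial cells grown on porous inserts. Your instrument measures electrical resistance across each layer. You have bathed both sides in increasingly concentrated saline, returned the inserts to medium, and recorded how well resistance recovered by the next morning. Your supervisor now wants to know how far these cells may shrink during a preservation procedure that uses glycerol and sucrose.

A quick answer from that curve could approve conditions that ruin the barrier. You have measured tolerance in salt, and sucrose can be harder on attached endothelial cells at the same nominal osmolality. Switching entirely to sugar won't isolate volume either. Whatever the instrument, one solute cannot separate its own effects from those of shrinkage.

So give sister inserts either NaCl or sucrose in a common buffer, matched by osmometry at every 500 mOsm/kg from 500 to 4000. Expose them for 15 minutes and allow 24 hours of recovery. Take both resistance readings in ordinary medium, because the test solutions conduct differently. Subtract the blank, divide final by initial, and normalize to isotonic inserts handled identically.

Now lay the curves together. Laboratories have had mixed results here, so see for yourself which falls first. If they differ, recheck your solutions and look for missing cells. Choose an osmolality that both tolerate, and divide the isotonic value by it. That is the fraction of osmotically active volume to preserve, pending a test of the whole procedure.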